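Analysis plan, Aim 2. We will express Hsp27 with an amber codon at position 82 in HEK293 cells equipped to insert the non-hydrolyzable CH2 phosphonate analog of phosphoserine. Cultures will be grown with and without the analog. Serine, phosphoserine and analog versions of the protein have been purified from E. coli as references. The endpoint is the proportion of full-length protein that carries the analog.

Because residue 82 is a phosphonate, Phos-tag timings established for phosphoserine may be too long. Although its pKa suggests an intermediate shift, the analog form can migrate far behind both other forms, and prolonged electrophoresis can spread its band and understate incorporation. We will therefore use the shortest run that leaves the analog reference compact and well separated, allowing serine and phosphoserine to co-migrate. The endpoint will be upper / (upper + lower) intensity, counting only the analog-dependent upper band that matches the reference. Evidence across proteins is limited, so our references will establish the spacing.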